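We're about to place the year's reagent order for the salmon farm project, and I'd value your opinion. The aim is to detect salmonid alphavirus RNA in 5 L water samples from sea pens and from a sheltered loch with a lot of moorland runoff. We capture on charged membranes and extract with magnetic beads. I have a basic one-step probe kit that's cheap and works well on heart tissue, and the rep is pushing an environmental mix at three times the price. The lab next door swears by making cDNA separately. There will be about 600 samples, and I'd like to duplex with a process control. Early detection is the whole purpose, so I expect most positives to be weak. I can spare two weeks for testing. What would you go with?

I'd go with an inhibitor-tolerant one-step RT-qPCR mix, and use the two weeks to confirm it earns its price before ordering in bulk. Moorland humics concentrate on charged membranes, can survive bead extraction and often hit reverse transcription hardest, so good performance on heart tissue tells you little. With weak positives, you also can't afford much dilution.

Check that the rep's mix includes reverse transcriptase, since some environmental mixes are for DNA only. Ask for a trial pack and a competitor, such as TaqMan Fast Virus 1-Step or UltraPlex 1-Step ToughMix.

- In week one, pool negative extracts separately for the pens and the loch, including water collected after heavy rain. Spike these and clean water with about 1,000 copies of SAV RNA per reaction. Test each mix with 5 µL in 20 µL, neat and diluted 1:5. Look for less than one cycle of delay against the matching water control.
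- Also try your basic kit with T4 gene 32 protein at 25 ng/µL and non-acetylated BSA at 400 ng/µL, both final. The gene 32 protein binds single-stranded nucleic acids and may help reverse transcription where BSA alone does little. Results vary between labs, so keep it only if it cuts the delay in your extracts, and count its cost.
- In week two, test the best mix and your basic kit at about 5, 10 and 50 copies in loch extract, with 12 to 20 replicates each. Choose on detection rate, since Cts aren't directly comparable between kits.
- Compare singleplex and duplex at those levels. Keep the process control around Ct 28 to 30 and its primers at 100 to 200 nM so it doesn't outcompete SAV. If you still lose positives, run it separately.

If the cheap kit detects just as well, with or without additives, buy it. If it only struggles in the loch, you could use it for the pens, though a single mix makes sites easier to compare. If everything struggles, add an inhibitor removal column and check its RNA losses.

Separate cDNA is useful for testing many targets, but it adds handling, usually puts less of the sample in each well and still leaves reverse transcription exposed to inhibitors.

For 600 samples in triplicate, order about 2,300 reactions to cover controls and repeats, ideally from one lot.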